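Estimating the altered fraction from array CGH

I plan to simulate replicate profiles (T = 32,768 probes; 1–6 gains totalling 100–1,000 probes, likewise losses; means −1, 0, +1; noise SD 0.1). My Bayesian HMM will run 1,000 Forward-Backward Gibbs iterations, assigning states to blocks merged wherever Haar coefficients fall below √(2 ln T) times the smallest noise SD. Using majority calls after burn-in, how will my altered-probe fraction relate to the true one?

The obvious expectation is that the two fractions will be almost identical. Adjacent state means are ten noise SDs apart, so even calling probes individually with cutoffs at ±0.5 would misclassify only about one in two million.

Compression could undo that if it merged altered probes with normal neighbours, because every probe in a block gets the same state and further sampling cannot recover a boundary that is never offered. The question is whether true edges fall below your threshold, which is √(2 ln 32,768) × 0.1, or about 0.46. A unit step within a probe pair gives an orthonormal Haar coefficient of about 0.71, with noise SD 0.1. That is roughly 2.5 SDs above threshold, so it is missed less than 1% of the time. Steps centred on coarser wavelets generally give larger coefficients still. Even a single-probe aberration will therefore nearly always survive, and yours will typically span tens to hundreds of probes. With at most 24 edges, most profiles should lose none, and an occasional miss will usually cost one probe, or about 0.003 percentage points.

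The straightforward expectation holds. With the states labelled by their ordered means, your majority calls should reproduce the true altered fraction, about 0.6% to 6.1% depending on the profile, exactly in most replicates and within a probe or two in nearly all the rest.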